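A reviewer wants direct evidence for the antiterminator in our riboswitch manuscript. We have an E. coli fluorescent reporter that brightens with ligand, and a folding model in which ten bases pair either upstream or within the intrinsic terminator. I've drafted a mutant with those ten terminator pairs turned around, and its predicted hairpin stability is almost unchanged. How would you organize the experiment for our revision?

Replace the single mutant with two ladders of small changes, and assay each terminator without its aptamer. Turning pairs around can damage termination even when the stem remains fully paired with the same GC content and U-tract. Four at the loop end can be enough, and a favorable energy prediction offers no guarantee. Your draft might be stuck on even if your model is right.

First, list the terminator pairs whose 5′ bases have an alternative partner in the antiterminator.

Second, begin at the loop side and flip one pair, then two, then three, continuing inward. Do likewise from the far side, which may tolerate more. Clone the smallest changes first, since the useful range can close after two or three.

Third, give every rung and the wild type a matching reporter from which the aptamer and upstream antiterminator strand are deleted. Do not substitute a U-tract mutant, which cannot explain unexpected brightness.

Fourth, measure replicates of the intact switches with and without ligand alongside these deletions. Compute readthrough as (F − B)/(C − B). Here F is the deletion's fluorescence, B is that of reporter-free cells, and C is that of an equivalent reporter with no terminator.

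Fifth, retain rungs whose readthrough differs little from wild type, given your noise and induction range.

A retained mutant that is dim in both conditions is your evidence. Present the smallest from each ladder and confirm that they agree. A bright mutant with a leaky deletion has a faulty terminator and leaves your model unchallenged. A bright one with a sound deletion points toward an unplanned upstream fold.

These counts are only provisional guides, and a strong antiterminator may need more flips. Should every rung either still switch or leak, alter the antiterminator's upstream strand at positions the aptamer can spare.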